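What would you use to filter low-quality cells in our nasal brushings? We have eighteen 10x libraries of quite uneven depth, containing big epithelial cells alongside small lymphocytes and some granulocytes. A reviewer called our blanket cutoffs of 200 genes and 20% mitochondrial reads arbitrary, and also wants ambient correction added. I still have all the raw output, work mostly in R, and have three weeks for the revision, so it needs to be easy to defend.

I'd use emptyDrops, SoupX and adaptive thresholds from scuttle, set within each library and broad cell class. It all runs in R, is easy to cite, and should take about a week.

1. Call cells from each raw matrix with DropletUtils::emptyDrops at an FDR of 0.001. Start with lower = 100, reducing it if granulocytes fall below that in shallow libraries.

2. Cluster with only a permissive floor, around 100 genes, and label epithelial cells, lymphocytes, granulocytes and other myeloid cells. This stops RNA-rich epithelium from setting everyone's thresholds.

3. Run SoupX per library using autoEstCont and the fine clusters. If an estimate is far above 10% and calls well exceed expected recovery, empty droplets called as cells may be inflating it. Remove low-UMI clusters with no markers of their own and re-estimate before correcting, since simply capping the cell count could lose your granulocytes and lymphocytes. Check that epithelial transcripts such as BPIFA1 and SLPI fall in lymphocytes, and use roundToInt = TRUE for count-based tests.

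4. Apply scuttle::isOutlier to QC metrics from the uncorrected counts, with library and class combined as the batch. Flag cells three median absolute deviations below the median for log UMIs or log genes, or three above for mitochondrial percentage. For groups under about 50 cells, borrow thresholds from libraries of similar depth.

5. Plot the thresholds, since a poor library gets lenient limits and near-zero mitochondrial values give overly strict ones. Borrow limits from good libraries for the former, and never set the mitochondrial cutoff below about 5% for the latter. Remove clusters defined only by damage.

6. Run scDblFinder per library, then recluster on corrected counts.

CellBender is the better option if contamination remains heavy and you have a GPU, though check that granulocytes survive. miQC suits a reviewer who wants a probabilistic mitochondrial cutoff, but can penalise healthy epithelium in mixed samples.

For the response, supply thresholds and cells retained per library and class, and show your main result under both the old and new filters. Track neutrophils with FCGR3B and CSF3R, as the 200 gene cutoff may have removed many and their recovery would shift your proportions.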